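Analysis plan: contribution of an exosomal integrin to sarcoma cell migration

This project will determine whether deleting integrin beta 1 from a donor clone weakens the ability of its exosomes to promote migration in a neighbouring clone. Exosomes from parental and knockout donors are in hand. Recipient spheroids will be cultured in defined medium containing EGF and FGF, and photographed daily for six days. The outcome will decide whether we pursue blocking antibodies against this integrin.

Outgrowth arises from the combined influence of added exosomes, the recipients' own exosomes and growth factors in the medium. If the last two already saturate migration, parental and knockout preparations will look alike, and we could wrongly dismiss the integrin. We will therefore compare them as replacements for a suppressed recipient supply.

**Qualification.** We will titrate GW4869, starting at 10–20 µM, and require both preserved viability for six days and reduced vesicle release per cell. Partial suppression is expected. If no dose qualifies, the assay will be declared uninformative.

**Groups.** Vehicle wells will receive liposomes (A) or exosomes (B). Wells kept in GW4869 will likewise receive liposomes (C) or exosomes (D). DMSO will be matched, and B and D will be run for each genotype. Exosomes from donors never exposed to inhibitor will be dosed at 10 µg/mL protein at plating and every 48 hours.

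**Estimates.** Day-six area will be divided by initial area and averaged by group within each independent experiment. We will calculate addition as B − A, inhibition as A − C, and rescue as D − C. The fraction rescued, (D − C)/(A − C), will be reported only where inhibition is clear. Unmasking will be tested across experiments using (D − C) − (B − A).

**Decision.** Parental exosomes must first show rescue. If they do, parental rescue minus knockout rescue, with its confidence interval, will guide the antibody decision. If they do not, the integrin's role remains unresolved.

**Checks and limits.** Equal amounts of recipient exosomes, added under inhibition, will test donor specificity. We will also assess proliferation, a cell-free mock isolate and reduced growth factors. RAB27A knockdown will provide genetic confirmation, because GW4869 has wider effects on ceramide metabolism. Support for this design is limited and saturation remains unproven. Conclusions from rescue will apply only to recipients with reduced secretion.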